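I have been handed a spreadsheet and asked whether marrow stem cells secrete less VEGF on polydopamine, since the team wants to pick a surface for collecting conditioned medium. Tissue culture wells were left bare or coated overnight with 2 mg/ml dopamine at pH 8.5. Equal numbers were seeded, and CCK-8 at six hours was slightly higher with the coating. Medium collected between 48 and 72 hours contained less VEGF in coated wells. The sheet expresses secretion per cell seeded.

I need to know how many cells were present during collection. Neither the seeding number nor the six-hour reading tells me. Cells touching polydopamine can attach better yet divide more slowly, so their total viability signal starts high and sinks below control over 24–72 hours, with activity per cell unchanged. Less VEGF could simply mean fewer producers. Showing that free polydopamine is harmless would not settle a contact effect.

I will repeat the culture sparsely, with blank-corrected CCK-8 and DNA-based counts at 6, 24, 48 and 72 hours. Signal divided by count will show whether metabolism has changed, and EdU will test division. Other groups report mixed outcomes, so I must measure the gap myself.

Then I will calculate secretion as background-corrected VEGF concentration × volume / (mean cell number during collection × 24 hours). I will also check VEGF recovery from cell-free wells, since polydopamine binds proteins. If the difference disappears per cell, I will report lower yield per well without claiming that secretion is suppressed.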